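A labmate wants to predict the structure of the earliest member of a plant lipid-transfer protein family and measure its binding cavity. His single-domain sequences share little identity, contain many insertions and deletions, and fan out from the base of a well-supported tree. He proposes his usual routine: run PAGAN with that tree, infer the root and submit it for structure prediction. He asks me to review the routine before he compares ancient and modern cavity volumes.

A hasty cavity measurement would risk presenting reconstruction errors as ancient features. In simulated divergent, indel-rich, star-like families, PAGAN and Clustal Omega give less accurate near-root sequences when guided by the true tree, whereas PRANK gives better ones. MAFFT L-INS-i and E-INS-i lead at that depth. He should start by assuming the same for his real proteins, supplying the tree to PRANK but withholding it from PAGAN or Clustal Omega. I recommend replacing his alignment step with L-INS-i and modelling the root inferred from that unedited alignment.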